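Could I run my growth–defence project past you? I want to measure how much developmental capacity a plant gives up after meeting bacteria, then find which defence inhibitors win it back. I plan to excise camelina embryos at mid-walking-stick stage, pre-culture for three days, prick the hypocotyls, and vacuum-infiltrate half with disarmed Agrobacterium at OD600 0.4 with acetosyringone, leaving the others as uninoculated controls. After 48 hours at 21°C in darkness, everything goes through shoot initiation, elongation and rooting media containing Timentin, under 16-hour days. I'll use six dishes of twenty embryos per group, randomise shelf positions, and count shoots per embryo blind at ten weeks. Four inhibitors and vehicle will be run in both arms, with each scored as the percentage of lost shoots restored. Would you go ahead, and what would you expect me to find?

A shoot count at ten weeks adds together survival, growth from the existing apex and new shoots induced by hormones. Defence could lower that total, but we need to ask what else could move it, and what we would see if defence cost these embryos nothing.

We could still see a loss, because only the inoculated embryos are infiltrated. Vacuum and flooding can injure soft, wounded tissue, and an inhibitor that eased that injury would look like a rescue from bacteria. Pricking, darkness and Timentin are shared, so they should not create a gap themselves. Inhibitors that simply promote growth are also covered, since you run them in both arms.

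The deeper risk is that there is no loss to restore. These are essentially transformation conditions, chosen to leave tissue able to regenerate. Agrobacterium can trigger immunity, but its flagellin largely escapes the usual receptor, and two days of exposure are followed by weeks of recovery. Each embryo also keeps its shoot meristem, so it can produce a shoot despite an early setback. The effect could even reverse, because some disarmed strains retain tzs, an acetosyringone-induced gene for making cytokinin, which promotes shoots.

Now we put that into your score, which divides by control shoots minus inoculated shoots. If the difference is near zero, noise becomes spectacular rescue, and if it is negative, restoration has no meaning. My expectation, held with moderate confidence, is little lasting bacterial penalty and possibly some stimulation, depending on the strain.

I would hold the inhibitor screen and make two changes. First, we mock-infiltrate the controls with the same medium and acetosyringone. Second, we run mock against inoculated alone, with vehicle, and read the absolute shoot difference in either direction. We proceed to inhibitors only if there is a deficit large enough to resolve partial rescue. Otherwise, I am fairly sure the screen risks ranking compounds against a cost this system does not show.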